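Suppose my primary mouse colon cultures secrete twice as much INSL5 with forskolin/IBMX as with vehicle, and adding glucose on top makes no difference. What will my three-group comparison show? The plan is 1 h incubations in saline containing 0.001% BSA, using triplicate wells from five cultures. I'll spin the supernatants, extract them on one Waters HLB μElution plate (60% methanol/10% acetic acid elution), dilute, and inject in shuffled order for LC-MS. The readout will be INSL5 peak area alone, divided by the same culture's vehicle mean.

If this experiment gave you the wrong ratio despite tidy vehicle wells and shuffled injections, the cause would probably lie between the supernatant and the detector, because peak area alone cannot distinguish less secretion from less recovery.

Extraction is the obvious candidate. However, a constant loss cancels when you divide by the vehicle mean, and random differences between wells add scatter. To erase your effect, recovery would have to halve specifically in the stimulated samples. They share one plate, one eluent and almost the same saline matrix. The BSA is only 10 µg/ml, giving a few micrograms per sample against roughly 2 mg of sorbent, so overloading is unlikely. Variation of perhaps 10–20%, as a rough estimate, would not hide a doubling across five cultures.

The treatments themselves are a better candidate for bias, since forskolin and IBMX can be retained on HLB and might suppress ionisation only in the treated groups. They would need to elute with INSL5 and suppress it substantially, which is unlikely for these chemically very different molecules on a reversed-phase gradient. Glucose largely passes through in the load and wash, so it has little opportunity to create a difference between the two stimulated groups.

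Finally, a fixed amount of peptide could stick to the plastic, taking proportionally more from vehicle samples and inflating the fold change. Your BSA, although dilute, is in large excess over INSL5 and competes for those surfaces, so the remaining loss should be roughly proportional.

You should see vehicle at 1 by definition, forskolin/IBMX at about 2, and forskolin/IBMX plus glucose also at about 2. Both stimulated groups should exceed vehicle, with no consistent difference between them. Compare the groups using log peak areas paired within culture, since normalisation removes the variation among vehicle means. Peak area alone is adequate for this relative comparison.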